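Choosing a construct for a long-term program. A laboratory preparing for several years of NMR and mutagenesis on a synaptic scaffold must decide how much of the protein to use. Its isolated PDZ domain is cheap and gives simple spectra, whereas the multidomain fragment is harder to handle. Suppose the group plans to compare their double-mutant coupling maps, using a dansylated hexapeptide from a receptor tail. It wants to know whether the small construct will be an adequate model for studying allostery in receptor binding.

The decision should rest on maps made at two peptide lengths. With only the hexapeptide, a difference specific to that ligand could condemn a useful construct. PSD-95 PDZ3, alone and within PDZ3-SH3-GK, has couplings of largely opposite sign with six dansylated CRIPT residues. With fifteen, the maps are weaker and more similar. Some contrast survives, as coupling still declines with distance in the isolated domain and shows no apparent trend in the larger one. This knowledge comes from one domain, ligand, dye and substitution, so another scaffold calls for its own comparison.

Prepare a natively extended receptor peptide, whatever its affinity, and find a substitution measurable at both lengths. Run the same cycles with both peptides in both constructs, allowing for double the measurements. Where binding has two phases, verify that the paired rate constants describe one conformation. Calculate each coupling as RT ln[(Kd of the double mutant × Kd of wild type)/(product of the single-mutant Kd values)]. For each peptide, subtract the isolated map from the multidomain map, replicating several whole cycles and propagating errors. When couplings carry errors near 0.1 kcal/mol, differences below about 0.3 deserve little weight.

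Why extension changes the maps has not been established. The added residues may be responsible, but they also carry the dye away from the protein. In the multidomain construct, the longer peptide may additionally blend two conformations that the shorter resolves. Two lengths are needed under any of these explanations, although they cannot show which map is physiological.

If the cause matters, as when choosing a probe for later work, take the cycle and construct most sensitive to length. Replicate it by one equilibrium method with labeled and unlabeled, N-acetylated peptides of both lengths. If the labeled pair no longer differs, the test is inconclusive. Otherwise, a comparable gap without dye implicates the residues and should be reported as length dependence, while a gap reduced beyond error implicates the dye and calls for remapping without it.

Choose the multidomain fragment when differences at the positions of interest persist with both peptides, and do not reject the isolated domain on the hexapeptide's evidence alone.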